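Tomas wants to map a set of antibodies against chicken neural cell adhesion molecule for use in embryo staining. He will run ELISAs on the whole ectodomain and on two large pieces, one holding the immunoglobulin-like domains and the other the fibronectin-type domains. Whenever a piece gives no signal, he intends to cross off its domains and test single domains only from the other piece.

The crossing-off step should go. An antibody can miss a large fragment yet bind a domain within it, as happens with S1 and the N-terminal domain of SARS-CoV-2 spike. That example is confined to one pair of purchased fragments and may not carry over to a chicken protein. Tomas can find out by testing every domain beside both pieces and the ectodomain at equal molarity. He should pursue any positive domain, and accept it as the binding site once knockouts and competition on the whole ectodomain both support it.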